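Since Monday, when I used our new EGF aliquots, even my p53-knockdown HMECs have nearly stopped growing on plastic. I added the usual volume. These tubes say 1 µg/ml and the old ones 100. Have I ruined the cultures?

Probably not. If both labels are in µg/ml, you've been giving them a hundredth of the usual EGF, for example 0.1 ng/ml instead of 10. HMECs depend heavily on EGF, and p53 knockdown doesn't remove that need, so stalling is what you'd expect. A few days of this is usually reversible.

Change them today into medium with the correct final concentration, using an old aliquot or fresh stock if possible. Check with whoever made the new tubes that the label is right and what they were diluted in. If they really are 1 µg/ml, you'll need 100 times your usual volume, which for 10 ng/ml is 100 µl per 10 ml. That's fine in sterile PBS or medium, but dilute EGF sticks to plastic without a carrier such as BSA, so use another stock if none was added. Correct or replace any bottles made up since Monday, and warn anyone sharing the aliquots.

Hold off splitting unless they're crowded. You should see more mitotic cells within a day or two and clearer growth by day three or four. Give them a passage at their normal rate before using them for experiments, and treat anything collected this week as EGF-starved.

If they haven't picked up by then, try freshly reconstituted EGF in a new bottle of medium and test for mycoplasma. Cultures that remain large, flat and static after a week are best replaced from frozen stocks, along with their matched controls.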